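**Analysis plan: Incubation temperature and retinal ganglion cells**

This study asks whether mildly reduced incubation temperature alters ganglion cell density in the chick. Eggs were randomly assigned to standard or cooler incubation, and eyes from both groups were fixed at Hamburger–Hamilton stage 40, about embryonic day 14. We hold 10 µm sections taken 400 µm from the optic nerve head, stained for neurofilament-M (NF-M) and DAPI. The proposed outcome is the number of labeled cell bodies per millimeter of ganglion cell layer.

**Suitability of the stain**

NF-M counts mislead in early retina, around days 3–6, when precursors of all neuronal classes express the protein and several kinds migrate toward the vitreous. Such material calls for Islet1 or Hu C/D with Prox1 exclusion, plus removal of cholinergic amacrine cells at day 6.

Our sections are central and come from stage 40. By day 8, central NF-M has already narrowed to ganglion, horizontal and bullwhip cells and the fiber layers. Horizontal and bullwhip cell bodies lie in the inner nuclear layer, which is clearly separate at our stage. Both groups were collected at the same stage, so cooling has not left one within the early window. We will count the existing slides as proposed.

**Procedure**

1. A colleague will code the slides so that the scorer does not know the incubation temperature.
2. We will use one eye per embryo and three nonadjacent sections from the same retinal quadrant, rejecting torn or oblique sections before decoding.
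3. We will acquire thin confocal planes with identical settings and outline the ganglion cell layer using DAPI.
4. We will count each nucleus in that layer surrounded by NF-M-positive cytoplasm. Axon bundles and cell bodies in other layers will not be scored.
5. We will divide each count by the length of layer examined and average the sections to obtain one value per embryo.
6. We will measure nuclear diameters in both groups, because larger nuclei appear in more sections and can inflate profile counts.
7. We will compare groups with Welch's t test and report the difference in means with its 95% confidence interval, treating the embryo as the unit of analysis.

**Reporting**

The outcome will be described as the central density of NF-M-positive ganglion cells. We will not extrapolate it to whole-eye totals, which also depend on retinal area and regional density.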